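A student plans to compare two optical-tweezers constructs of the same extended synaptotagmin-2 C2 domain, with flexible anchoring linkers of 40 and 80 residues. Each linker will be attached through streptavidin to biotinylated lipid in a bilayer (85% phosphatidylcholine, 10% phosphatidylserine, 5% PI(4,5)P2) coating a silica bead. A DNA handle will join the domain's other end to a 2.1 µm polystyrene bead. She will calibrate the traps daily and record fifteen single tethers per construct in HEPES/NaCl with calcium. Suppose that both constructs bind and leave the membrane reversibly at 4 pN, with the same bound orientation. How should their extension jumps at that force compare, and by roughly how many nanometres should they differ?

Let's follow the domain through one cycle. While it is bound, force passes from the DNA through the domain into the bilayer, and the anchoring linker is unloaded. When it lets go, the linker takes the 4 pN and stretches. With the same bound orientation, the domain and streptavidin geometry cancel between constructs, leaving the extension of 40 extra residues.

At about 0.365 nm per residue, we gain 14.6 nm of contour length, but at this force the chain remains mostly coiled. With a persistence length near 0.6 nm, force times persistence length over thermal energy is about 0.58, for which a worm-like chain reaches roughly 31% of its contour length.

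Could the anchor yield while the domain waits to rebind? Pulling out a membrane tube would add length, but silica adhesion makes that unlikely at 4 pN, and lipid extraction would end the recording. The longer linker should slow rebinding, which changes the dwell times without changing the step at a matched force.

We therefore expect the 80-residue construct to give the larger jump, by roughly 4.5 nm, or about 3.5–5.5 nm allowing for uncertainty in linker stiffness.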